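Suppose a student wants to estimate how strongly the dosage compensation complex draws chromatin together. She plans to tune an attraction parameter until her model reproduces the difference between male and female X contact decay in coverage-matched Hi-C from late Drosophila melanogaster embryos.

**What does her plan overlook?**
The female X pairs with a homolog, while the male X cannot. That probably contributes to the male's slightly slower decay, and equal coverage leaves it uncontrolled.

**What should she compare first?**
She should compare log-log slopes between the sexes in active and inactive chromatin separately. An active-only shift points first to activity, while a shared shift keeps pairing in play.

**When can her parameter represent compensation?**
It can do so only after a perturbation separates the causes. She should fit it to males with and without functional compensation, whose Xs are all unpaired.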